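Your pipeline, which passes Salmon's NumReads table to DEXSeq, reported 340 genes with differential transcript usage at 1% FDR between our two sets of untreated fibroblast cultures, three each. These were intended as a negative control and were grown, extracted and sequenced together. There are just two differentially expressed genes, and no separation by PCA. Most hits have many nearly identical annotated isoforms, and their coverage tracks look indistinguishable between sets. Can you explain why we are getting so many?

The likeliest cause is quantification uncertainty. Salmon divides reads among nearly identical isoforms on little evidence, so estimates can swing between samples despite identical coverage. DEXSeq treats these as observed counts, and with three replicates, chance swings can look convincing. Gene totals are unaffected, hence your clean expression results.

Rerun Salmon with --numGibbsSamples 100, import with edgeR's catchSalmon, and divide each transcript's counts by its overdispersion. High overdispersions among your hits would support this explanation. Then apply filterByExpr and normLibSizes, and test with diffSplice (edgeR 4.6 or later, or limma 3.64 or later). Divided counts also help DEXSeq's gene-level tests, though its transcript-level tests can remain too liberal. The benefit varies between datasets, so check that most hits disappear from this negative control.

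If many persist, keep only transcripts reaching 10 reads and 10% of their gene in at least three samples, merge indistinguishable isoforms with Terminus, or test junction counts. Shuffled labels should give similarly inflated results if this is noise.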